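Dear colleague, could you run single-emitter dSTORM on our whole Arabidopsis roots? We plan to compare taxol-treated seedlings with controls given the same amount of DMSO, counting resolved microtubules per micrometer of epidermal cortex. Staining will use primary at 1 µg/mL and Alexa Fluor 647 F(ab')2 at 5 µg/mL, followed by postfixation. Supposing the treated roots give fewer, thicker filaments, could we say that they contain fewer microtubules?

The solvent is the first thing people would question, and your matched control answers that.

I would look harder at counting crowded objects with a liberal dose of label, when the treatment itself alters the crowding. Any method that needs solitary signals loses accuracy where labels are densest. Simultaneous flashes are merged or discarded, and glow from above and below degrades the remainder. Several objects can then be recorded as one.

Taxol promotes bundling, which gathers dye into just such places, and the root's walls oblige us to illuminate beyond the cortical layer. Your count would tend to run low, especially in treated roots. You could report a loss of microtubules that had only moved closer together.

I wouldn't draw that conclusion at 5 µg/mL. In whole roots, secondary at the conventional 1-10 µg/mL can obscure filaments or prevent their reconstruction entirely. The evidence from different groups is mixed, so send me a pilot from both treatments. Keep your primary as it is, and stain with 0.02, 0.04, 0.1 and 0.4 µg/mL secondary, plus your original dose. I'll compare precision with background taken into account, and we'll use the best condition that keeps filaments continuous, probably 0.04-0.1 µg/mL. Neighbors about 70 nm apart should then separate, and any bundles that remain unresolved should be scored as bundles, never as single microtubules.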